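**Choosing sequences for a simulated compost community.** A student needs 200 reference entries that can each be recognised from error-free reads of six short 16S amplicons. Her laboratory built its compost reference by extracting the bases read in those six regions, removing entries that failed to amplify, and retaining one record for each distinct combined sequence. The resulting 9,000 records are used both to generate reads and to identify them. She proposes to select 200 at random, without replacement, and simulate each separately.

Her proposal is correct. Extra draws are necessary when a reference contains entries that differ only at unsequenced positions, as happens for most of unclustered Greengenes even with six amplicons. Here, the records were defined by the sequenced bases themselves, and each combination appears once. Every record is therefore distinguishable within the reference being searched, and 200 draws supply 200 suitable entries. She can select them, generate the reads and score exact matches to the source records in the ordinary way.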